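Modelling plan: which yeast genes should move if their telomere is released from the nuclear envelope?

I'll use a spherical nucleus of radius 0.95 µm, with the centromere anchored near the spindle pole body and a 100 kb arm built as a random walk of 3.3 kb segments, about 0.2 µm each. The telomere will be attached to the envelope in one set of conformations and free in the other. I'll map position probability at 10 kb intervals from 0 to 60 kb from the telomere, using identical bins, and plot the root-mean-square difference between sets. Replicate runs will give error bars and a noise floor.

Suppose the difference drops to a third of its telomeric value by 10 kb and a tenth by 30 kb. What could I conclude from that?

Let's first ask whether the 100 kb arm sets the decay. We have about 30 segments, with 10 kb equal to three and 30 kb to nine. If the effect were simply shared along the arm to the centromere, displacement would fall roughly linearly, leaving 70% at 30 kb. But envelope attachment mainly constrains radial position, and a confined chain forgets that over roughly 2R²/(π²b²) segments. With radius R of 0.95 µm and step b of 0.2 µm, we get about five segments, or 15 kb, independent of arm length. The arm would need to shrink to a few tens of kilobases to control that decay.

We should also consider the reference value. The attached telomere occupies a thin shell, so its root-mean-square difference depends on bin size. That affects the exact fractions, but the further threefold fall between 10 and 30 kb doesn't depend on that reference and fits our rough estimate.

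We can conclude that, in this model, release mainly repositions genes within about 10–20 kb of the telomere, with little effect by 30 kb and beyond. That should carry over to longer arms of similar flexibility. We should quote the fractions as changes in probability maps at the stated bin size, and test the prediction first on genes within 10 kb.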